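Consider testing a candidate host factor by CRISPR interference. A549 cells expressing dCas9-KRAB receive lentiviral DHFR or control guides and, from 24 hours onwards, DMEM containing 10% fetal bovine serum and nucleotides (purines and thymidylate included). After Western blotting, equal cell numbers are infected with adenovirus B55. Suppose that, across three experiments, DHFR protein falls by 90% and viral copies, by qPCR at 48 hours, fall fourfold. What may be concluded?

The main thing I'd ask is whether your cells are already starved when the virus arrives. As DHFR declines over several days, a cell loses its ability to regenerate tetrahydrofolate. Unsupported, it would run short of thymidylate and purines, stall in S phase and become a poor host for almost any DNA virus.

Your supplement, however, starts at 24 hours, before much existing DHFR has disappeared. Serum and cell-surface enzymes convert the nucleotides to nucleosides, which the cell imports and salvages, while DMEM supplies glycine and methionine. Brief washes or an hour or two of adsorption are unlikely to undo that support. Equal cell numbers remove earlier growth differences, and explaining the result by cell number alone would require a deficit of two doublings, or 75% cell loss, within 48 hours. That is unlikely in supplemented cells.

Could the supplement itself hinder replication? Excess thymidine can deplete dCTP, but this generally takes far more than ordinary rescue concentrations, and your controls receive the same medium.

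You can reasonably conclude that DHFR knockdown reduces adenovirus B55 DNA accumulation about fourfold, supporting DHFR as a host factor in A549 cells under these conditions. The mechanism remains open: salvage may not fully meet peak viral demand, or another folate-dependent function may matter, so the result doesn't establish a nucleotide-independent role. Nor does qPCR identify the affected step or measure infectious yield. Restoring DHFR from a cDNA, with viral copies expressed per host genome, would strengthen the attribution.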